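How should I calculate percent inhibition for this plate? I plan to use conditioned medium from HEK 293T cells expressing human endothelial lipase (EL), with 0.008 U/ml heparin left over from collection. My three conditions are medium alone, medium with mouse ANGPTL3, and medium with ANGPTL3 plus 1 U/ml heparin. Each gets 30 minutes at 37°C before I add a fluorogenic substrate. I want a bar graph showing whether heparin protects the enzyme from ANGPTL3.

Add a fourth condition, EL with 1 U/ml heparin and no ANGPTL3, and warm it for the same 30 minutes. Then use a separate denominator for each bar:

- Inhibition without added heparin = 1 − (rate with ANGPTL3 / rate with EL alone).
- Inhibition with added heparin = 1 − (rate with both / rate with heparin only).

You need those wells because that dose does two things in your system. It blocks inhibition by ANGPTL3, and it shortens the half-life of soluble EL activity at 37°C by roughly 40%, for reasons nobody has established. If you divide everything by EL alone, the extra decay gets charged to ANGPTL3. Complete protection could then look partial or absent.

Your 0.008 U/ml carryover leaves ANGPTL3 inhibition intact. Its effect on half-life is unsettled, so keep it equal by filling every well from one pool, held cool until you start.

Plot the two ratios as percent inhibition, and conclude that heparin protects against ANGPTL3 if inhibition is clear in the first and falls toward zero in the second.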